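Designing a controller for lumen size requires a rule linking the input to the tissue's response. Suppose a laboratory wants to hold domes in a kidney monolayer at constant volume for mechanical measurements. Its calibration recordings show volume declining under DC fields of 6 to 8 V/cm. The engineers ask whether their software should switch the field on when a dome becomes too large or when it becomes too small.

Recalibrate with migration suppressed before choosing the rule. Field-driven movement of the monolayer can deflate domes despite inward transport, so these recordings could make the feedback run backward. Titrate the PI3K inhibitor LY294002, starting near 25 µM, until the sheet stalls without reversing. Use only domes whose surroundings are measurably stationary, comparing them with drug-treated shams. Expect inflation, in which case the field should switch on for undersized domes, with stalling maintained. Evidence comes from one line and one inhibitor, so measure the response size in your own system.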